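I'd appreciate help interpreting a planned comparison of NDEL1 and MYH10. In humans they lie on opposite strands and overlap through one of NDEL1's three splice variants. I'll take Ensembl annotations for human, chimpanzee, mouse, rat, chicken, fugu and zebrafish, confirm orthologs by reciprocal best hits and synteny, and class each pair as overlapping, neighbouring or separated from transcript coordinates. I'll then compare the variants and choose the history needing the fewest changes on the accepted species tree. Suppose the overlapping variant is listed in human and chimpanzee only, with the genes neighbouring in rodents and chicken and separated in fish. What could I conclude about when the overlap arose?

Let's put the pattern on the tree. Taken literally, it needs one gain, after primates split from rodents and before humans split from chimpanzees.

Could an ancient variant have been lost instead? If we place it in the amniote ancestor, we need two losses, one in chicken and one in the rodent ancestor. That is less parsimonious but plausible for a splice variant, and more species would help.

Now let's ask what we actually scored. An Ensembl absence means that nobody has annotated the transcript. Human has exceptionally deep transcript evidence, while alternative terminal exons and long untranslated regions, which create such overlaps, are easily missed elsewhere. Chimpanzee models also draw on human evidence, so that match may not be independent. One missed mouse transcript would push our date back beyond the primate-rodent split, and uneven annotation could readily produce our whole pattern.

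So we can conclude that the genes were probably neighbours by the amniote ancestor, but we cannot date the overlap or call it primate-specific. We should align the overlapping exon, its splice sites and its polyadenylation signal across mammals and chicken, then seek the transcript using stranded RNA-seq, long reads or 3′ RACE in matched tissues. Finding it in other mammals would support an older origin, while primate-restricted signals and well-covered absence elsewhere would support a recent gain.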